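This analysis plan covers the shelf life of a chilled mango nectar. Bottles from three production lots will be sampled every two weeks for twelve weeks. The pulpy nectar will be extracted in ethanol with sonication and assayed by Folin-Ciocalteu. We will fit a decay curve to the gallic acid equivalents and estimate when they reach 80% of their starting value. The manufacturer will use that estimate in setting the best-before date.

Most analysts would begin by centrifuging the extracts and assaying the supernatant. That can discard around a fifth to a third of the response, despite sonication, and filtering first has the same weakness. If reactive material moves between pulp and liquid during storage, the fitted curve would confuse that movement with decay.

We will therefore resuspend each extract, complete the reaction with the pulp present, and filter through 0.22 μm Nylon 66 immediately before reading at 760 nm. Starts will be staggered to equalise reaction times. Standards and reagent blanks will follow the same route. Controls will include filtered and unfiltered reacted standards, a filtered sample blank without colour reagent, and two dilutions.

Because the effect may differ in mango, extracts from the first and last weeks will also be clarified before reaction. The percentage shortfall is 100 × (1 − result clarified before / result clarified after). No fixed correction will be applied. The date will be estimated from values obtained by filtering last, reported as Folin response because ascorbate also contributes.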